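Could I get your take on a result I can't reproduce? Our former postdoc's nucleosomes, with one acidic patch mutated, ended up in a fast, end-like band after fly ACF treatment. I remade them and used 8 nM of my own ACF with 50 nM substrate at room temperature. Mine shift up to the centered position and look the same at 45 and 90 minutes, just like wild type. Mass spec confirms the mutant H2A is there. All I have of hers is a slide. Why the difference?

My best guess is that your reaction hasn't finished. ACF moves these nucleosomes toward their intact patch. When that faces the flanking DNA, they pass through the center toward the far end, so the band rises and then falls. With 8 nM ACF on 50 nM substrate, the fall could take overnight to days, so matching 45 and 90 minute samples don't establish an endpoint. She may simply have used more enzyme.

Test that first. Run 100 nM fly ACF beside your 8 nM reaction, with ATP regeneration. Timing depends on the prep, so sample at 0, 0.25, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours. Include wild type and a no-ATP sample kept throughout. Excess enzyme should show the rise and fall much sooner. If movement stalls, add fresh ATP or ACF to separate aliquots.

If yours stay centered, check these:

1. The assembly may differ. Mass spec shows that the mutant is present, but not how it is distributed or which way it faces. Mixing wild-type and mutant histones gives wild-type, double-mutant and both single-mutant particles, and a mutant patch facing the flank can stay end-like throughout. Purify oriented hexasomes on 601, then add the second dimer, titrating around a twofold excess. Make both orientations by swapping which dimer goes in first.

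2. Her DNA may differ. Flank lengths, starting position and which side of the asymmetric 601 carries the linker all affect the outcome. Sequence her plasmid or find her primer orders.

3. Her band may not have been an end-positioned nucleosome. Hexasomes and free DNA also run fast, and an unmoved substrate would look end-like if it started there, as a double-patch mutant might. See whether her slide has an untreated lane.

I would also ask her about enzyme concentration, timing and assembly, and look for leftover material in the freezer. If you rebuild, run both orientations beside wild type and the double mutant, with and without ATP, including hexasome and free DNA markers. Add a centered substrate if you can, because movement away from the center is much easier to interpret than staying at an end.

If both verified orientations stay centered even with excess active ACF and days of incubation, trust your result and treat the slide as unconfirmed.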